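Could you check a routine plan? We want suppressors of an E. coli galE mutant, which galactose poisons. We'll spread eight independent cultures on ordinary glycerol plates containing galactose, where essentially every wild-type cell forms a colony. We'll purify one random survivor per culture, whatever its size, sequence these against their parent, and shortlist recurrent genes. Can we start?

Whenever candidates are ranked by repeated hits, I ask whether healthy cells would be sorted by the same procedure. If so, the commonest mutation may merely suit the assay. That's the danger in picking motility suppressors from soft-agar edges, where days of expansion probably favour faster spreaders in any background.

For that to happen, an improved normal cell must have a better chance of being collected than an ordinary one. On your plates, practically all normal cells already make colonies, and you give no preference to large ones. Wild type would experience almost no selection. What separates your survivors from the other mutant cells is escape from galactose poisoning.

So yes, start as planned. Subtract the parent's variants and follow up the recurrent genes. Expect galK among them, since losing galactokinase stops the toxic intermediates from forming.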